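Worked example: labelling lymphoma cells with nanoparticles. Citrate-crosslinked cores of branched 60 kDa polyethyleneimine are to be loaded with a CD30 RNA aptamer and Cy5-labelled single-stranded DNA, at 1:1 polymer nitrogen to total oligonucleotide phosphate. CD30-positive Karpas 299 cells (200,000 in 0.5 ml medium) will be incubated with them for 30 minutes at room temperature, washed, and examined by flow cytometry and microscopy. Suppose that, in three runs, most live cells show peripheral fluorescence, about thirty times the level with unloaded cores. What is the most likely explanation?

Let's begin with why polyethyleneimine normally sticks to cells. Standard transfection complexes use roughly five to ten nitrogens per phosphate, leaving surplus positive charge that binds almost any cell surface. If our particles shared that property, we could get a bright rim with no help from the aptamer.

Here we have one nitrogen per phosphate. Only a fraction of those nitrogens, roughly half or fewer, are protonated at the pH of the medium, while every phosphate is negative, and any retained citrate adds further negative charge. The loaded particles should therefore be neutral to negative. Some positive patches may remain, but they would have to be extensive to label most cells this brightly after a short incubation and a wash. That is unlikely at this ratio.

We should also ask whether a staining procedure suited to sturdy antibodies works for RNA, which must stay intact and folded. Nucleases or contact with the polymer could disable some aptamers, but thirty minutes at room temperature is a mild exposure, and there is no excess polymer to bury them all. The dye is also on a separate DNA strand. If the particles had fallen apart, that strand would mostly wash away from live cells, giving us a weak signal.

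Finally, unloaded cores contain no Cy5, so our thirtyfold figure is essentially a comparison with autofluorescence. It shows substantial binding without measuring what fraction is specific. Cy5 particles carrying a scrambled aptamer, or a CD30-negative line, would give us that fraction.

The most likely explanation is the intended one: the aptamer binds CD30 on Karpas 299 cells and holds the Cy5-bearing particles at the membrane. The fluorescence is peripheral because little internalisation occurs in thirty minutes at room temperature.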